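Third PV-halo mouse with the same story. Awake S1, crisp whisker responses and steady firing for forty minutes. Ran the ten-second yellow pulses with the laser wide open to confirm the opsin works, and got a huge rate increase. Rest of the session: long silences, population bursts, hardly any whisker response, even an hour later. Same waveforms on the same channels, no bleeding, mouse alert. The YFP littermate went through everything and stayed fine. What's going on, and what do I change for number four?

Your opsin test probably disinhibited cortex enough to leave it persistently bursty and unresponsive, possibly through a focal seizure or spreading depression. Ten seconds of PV silencing removes a major brake on recurrent excitation, and the healthy YFP littermate argues against heating. Bright light doesn't do this in every preparation, so confirm that bursting began with those pulses, and check the LFP for rhythmic discharges followed by flattening.

For number four:

1. Drop the full-power test, since the change may not reverse, and collect whisker data first.
2. Confirm the opsin with 100 to 500 ms pulses, starting below 1 mW/mm² and stopping at the first clear rate increase, around 30 to 50%. Keep that power throughout.
3. Leave 5 to 10 seconds between pulses and ramp the light off.
4. Monitor LFP and no-light whisker responses, stopping if bursts outlast the light. If gentle pulses still cause them, shrink the illuminated area.

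The first forty minutes from your three mice should still be usable, but exclude everything afterward, including no-light trials.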